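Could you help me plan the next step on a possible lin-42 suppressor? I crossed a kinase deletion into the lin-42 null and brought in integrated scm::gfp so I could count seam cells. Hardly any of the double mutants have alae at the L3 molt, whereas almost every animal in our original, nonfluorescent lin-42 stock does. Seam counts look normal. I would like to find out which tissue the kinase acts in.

First establish that the kinase matters, because scm::gfp alone can almost abolish precocious alae in lin-42 nulls while leaving seam counts normal. Recover the double mutant without the reporter. Grow it beside the unmarked single mutant and marked versions of both, keeping all four fed and uncrowded. At the L3 molt, score absent, partial and complete alae by DIC. Compare the any-alae and complete-alae fractions with Fisher's exact test. About 20 animals per strain will expose gross suppression. Move on to tissue experiments only if the deletion suppresses in the unmarked pair.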